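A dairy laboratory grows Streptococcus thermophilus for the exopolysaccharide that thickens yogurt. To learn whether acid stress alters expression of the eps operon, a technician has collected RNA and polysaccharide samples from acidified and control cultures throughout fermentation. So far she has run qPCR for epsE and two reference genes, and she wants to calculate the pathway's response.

At steady state, a gene's RNA abundance equals its transcription rate divided by its loss rate constant. Its fold change is therefore the transcription fold change divided by the loss fold change.

A shared promoter guarantees neither term is shared. Internal promoters and early termination alter the first, while local decay alters the second. Thus epsE could stay level while its neighbors rise or fall.

It follows that she must assay every eps gene, plot each treated-to-control ratio over time beside polysaccharide per cell, and generalize only if they agree. Her present data describe epsE alone.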